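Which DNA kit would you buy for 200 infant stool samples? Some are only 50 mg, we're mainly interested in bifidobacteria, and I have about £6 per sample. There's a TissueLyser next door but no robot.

I would buy the Qiagen QIAamp PowerFecal Pro DNA kit, provided a bulk quote fits your budget, as list price may exceed it. Its bead beating opens bifidobacteria well, 50 mg is normally ample, and 200 samples are manageable by hand.

1. Buy enough for about 240 preps to cover controls and repeats, and pilot a few of your smallest samples.
2. Use about 50 mg throughout, so that inputs are comparable.
3. Beat on the TissueLyser for two 5-minute rounds at 25 Hz, reversing the adapters between rounds to even out lysis. Check that your neighbours have the 2 mL tube adapters.
4. Elute in 50 µL and quantify by Qubit.
5. Randomise samples into batches of 24, each including a blank, and run a whole-cell mock or pooled stool regularly.

If the quote is too high, price the ZymoBIOMICS DNA Miniprep, which also lyses tough cells well, or Zymo's usually cheaper Quick-DNA Fecal/Soil Microbe Miniprep. MP Bio's FastDNA Spin Kit for Soil is worth considering if you need to match earlier infant studies that used it. Whichever you choose, keep to one kit and never skip the beads.

If you are sequencing 16S, check your primers too. Standard 27F mismatches bifidobacteria and can badly undercount them, so use V4 primers or a version that covers Bifidobacterium.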